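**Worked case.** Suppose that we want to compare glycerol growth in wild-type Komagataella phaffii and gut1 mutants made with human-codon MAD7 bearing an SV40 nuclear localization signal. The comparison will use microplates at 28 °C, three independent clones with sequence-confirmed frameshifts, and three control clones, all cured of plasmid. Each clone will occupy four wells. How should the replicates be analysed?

Continued nuclease expression might burden the cells, but curing the plasmid removes that concern.

The construct does carry a tag borrowed from another enzyme, and such transfers can sharply reduce performance. In this yeast, SV40 serves Cas9 well but usually gives very few MAD7 mutants. The host's Set7 signal does much better, to a degree that depends on the coding sequence, for unknown reasons.

That weakness matters when the question involves how often editing occurs. Here every mutant enters the experiment with its frameshift confirmed. The clones may be laborious to find, but a frameshift has the same consequence whether it was rare or common on the original plate.

The ordinary analysis therefore applies. Estimate growth in each well, average the four wells for each clone, and compare the three mutant means with the three control means, reporting the difference and its confidence interval.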